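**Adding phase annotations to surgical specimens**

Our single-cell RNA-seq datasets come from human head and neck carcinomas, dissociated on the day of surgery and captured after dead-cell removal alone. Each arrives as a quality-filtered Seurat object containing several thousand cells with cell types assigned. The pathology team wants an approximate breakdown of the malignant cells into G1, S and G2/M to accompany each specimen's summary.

1. Confirm the sample's origin. Default scoring can call most cells G1 when a purified S-phase population from a dissimilar system, such as mouse embryonic stem cells, is scored alone. Our specimens are human tumors with their natural mixture of phases, like those behind the default markers, so the standard procedure applies.
2. Select the malignant cells and normalize their counts. This limits the influence of lineage and sequencing depth on the scores.
3. Run CellCycleScoring with the supplied S and G2/M lists. Cells with two negative scores become G1, and the rest take the phase with the higher score. Broad classes are all that pathology needs, so custom markers are unnecessary.
4. Plot PCNA, MCM2 and TOP2A by label, and read any missing-gene warnings. This routine check catches gene-name mismatches or use of the wrong assay.
5. Report the proportions as estimates, writing G1 as G0/G1 because resting cells fall there too. Accept a large share in this class, since many tumor cells are not dividing when sampled.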